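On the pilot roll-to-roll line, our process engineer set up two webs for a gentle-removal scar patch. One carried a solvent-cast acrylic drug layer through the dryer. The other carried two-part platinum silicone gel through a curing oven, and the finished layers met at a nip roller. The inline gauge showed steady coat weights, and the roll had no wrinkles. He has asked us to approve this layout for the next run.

Change the layout first. Steady coat weights say nothing about bonding, and cured gel pressed onto acrylic can separate when the wearer removes the patch. Move silicone coating downstream of the dryer, so that liquid lands directly on a uniform, cooled matrix containing under 1% residual solvent. Meter 15–20 mg/cm², because cure is marginal around 10 mg/cm². Set the web speed to give 10 minutes at 100 °C as a starting point, then apply the liner. Approve the run once samples peel without transfer and meet content and release specifications.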